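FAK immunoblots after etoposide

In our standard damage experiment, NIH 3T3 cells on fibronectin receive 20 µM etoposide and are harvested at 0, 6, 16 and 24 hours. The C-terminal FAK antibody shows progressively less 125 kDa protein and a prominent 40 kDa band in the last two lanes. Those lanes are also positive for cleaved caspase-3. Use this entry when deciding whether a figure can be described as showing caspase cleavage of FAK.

These blots cannot establish cleavage. Etoposide can induce FAK-related non-kinase (FRNK) from an internal promoter while FAK is removed by another route. Give priority to step 2.

1. Record the epitope and select a harvest time, usually 14 to 24 hours. FRNK matches FAK from methionine 693 onward, so neither size nor a C-terminal antibody reliably separates it from a fragment.
2. Treat FAK-null fibroblasts that retain the FRNK transcription unit. Verify the allele, as an upstream exon disruption leaves FRNK intact. A band arising without FAK cannot have been cut from it. Order no cleavage-site mutants before this, because endogenous FRNK would appear alongside all of them.
3. Use QVD-OPh or Bax/Bak double-knockout cells, and confirm that caspases are inactive. FRNK survives this block, whereas a caspase product should not.
4. Include 0.2 µg/mL actinomycin D or 5 µg/mL cycloheximide with etoposide. FRNK requires new synthesis and is suppressed. Never rely on this alone, since both drugs can affect apoptosis.
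5. Perform three RT-PCR assays, because common primers cannot tell the transcripts apart. With induction, FRNK's noncoding first exon goes up, a FAK-only region stays level, and a common region goes up.
6. Delete the noncoding region specific to FRNK. Disappearance of the band with FAK expression preserved confirms the assignment.
7. Examine FAK loss separately, since it does not require FRNK. E64d protection and LAMP2 colocalization point toward lysosomes, but only tentatively, as E64d inhibits calpains too.
8. For microscopy, combine the C-terminal antibody with paxillin and a kinase-region or phosphotyrosine 397 antibody. Otherwise, FRNK replacing FAK at adhesions will go unseen.

Repeat the checks for each new line, because induction is not universal and FAK can be a real caspase substrate. With only blots available, write "a 40 kDa C-terminal immunoreactive band, consistent with induced FRNK," and list FAK loss and caspase activation as concurrent findings.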